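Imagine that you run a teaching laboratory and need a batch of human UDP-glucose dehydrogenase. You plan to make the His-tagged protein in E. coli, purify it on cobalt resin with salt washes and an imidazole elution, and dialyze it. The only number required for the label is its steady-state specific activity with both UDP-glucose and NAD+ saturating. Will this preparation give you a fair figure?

Some of you will remember that this enzyme brings a passenger out of E. coli. Most of its subunits hold UDP-4-keto-xylose, an inhibitor that stays on through high salt, dialysis and gel filtration. It produces a lag and raises the apparent Km for UDP-glucose, and it is the likely reason for a much higher apparent Km for NAD+. When we want those constants, or binding data, or a structure, we remove it on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.

But look at what goes on our label. It is a steady-state rate with both substrates saturating, and that rate is about the same whether or not the protein has been through borate. Indeed, this is why specific activity never warns anyone that the inhibitor is there.

So follow the absorbance at 340 nm, let any early curvature pass, and take the slope of the straight portion. Convert it to an NADH production rate and divide by the mass of enzyme. Purify the batch as planned and put that figure on the label.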